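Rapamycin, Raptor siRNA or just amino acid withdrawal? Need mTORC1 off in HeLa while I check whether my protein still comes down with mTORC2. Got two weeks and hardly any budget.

Use amino acid withdrawal. It's cheap, works within an hour in HeLa, and is the least likely of the three to disturb mTORC2 assembly.

Rinse cells twice at 70 to 80% confluence and give them 50 to 60 min in amino acid-free medium with 10% dialysed serum. EBSS with glucose will do if the fed control gets the same base plus amino acids. Compare fed, starved, and starved then refed for 15 to 30 min.

Lyse cold in 0.3% CHAPS with about 120 mM NaCl, since Triton disrupts mTOR complexes. IP Rictor, because mTOR would bring down both complexes, and include an IgG control. Blot for your protein, mTOR and Rictor, and confirm loss of S6K pT389 in the inputs.

- Rapamycin at 20 nM for 30 min is a good cross-check, or the fallback if your protein responds to starvation itself. Rapalogs can reduce mTOR-Rictor recovery within a couple of hours, even with AKT pS473 unchanged. That may not happen under your conditions, so check that ratio against vehicle before attributing any loss of your protein to mTORC1 inhibition. Rapamycin also spares much of 4E-BP1 phosphorylation.
- Raptor siRNA is best for asking whether Raptor itself is required, but takes 48 to 72 h, is often incomplete and alters feedback to mTORC2.

Spend the first week on the pilot and the second on repeats with a rapamycin arm.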